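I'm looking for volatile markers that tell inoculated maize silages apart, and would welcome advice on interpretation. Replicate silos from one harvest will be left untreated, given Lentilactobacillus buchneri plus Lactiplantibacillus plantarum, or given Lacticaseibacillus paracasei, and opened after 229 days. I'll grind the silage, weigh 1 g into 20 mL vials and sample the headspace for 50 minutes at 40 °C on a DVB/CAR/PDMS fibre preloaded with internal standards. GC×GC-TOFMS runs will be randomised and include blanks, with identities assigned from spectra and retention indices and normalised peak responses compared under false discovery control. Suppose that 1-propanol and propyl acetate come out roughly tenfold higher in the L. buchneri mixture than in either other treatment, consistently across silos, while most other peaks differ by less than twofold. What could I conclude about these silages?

The result would identify 1-propanol and propyl acetate as markers of the L. buchneri mixture, and it fits known silage chemistry. L. buchneri converts lactic acid to acetic acid and 1,2-propanediol, other silage bacteria can turn that diol into 1-propanol, and propanol esterifies with acetic acid.

A fibre's response does depend on the sample matrix and on competition for adsorption sites, so could the enrichment arise during extraction alone? That would require the same two compounds to be extracted about ten times more efficiently from one treatment. Here you are comparing each compound with itself, in equal masses of the same crop under identical conditions. Plausible differences in moisture or pH would not shift the partitioning of a neutral alcohol and ester nearly that far, and severe competition on the fibre would disturb many other peaks, most of which stay within twofold. Extraction effects could alter the exact ratio, but they would not create this pattern.

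You can conclude that both compounds are substantially more abundant in the silages given the mixture, and that they distinguish these from the untreated and L. paracasei silages in this harvest at 229 days. Report the size as roughly tenfold in normalised headspace response. The effect belongs to the mixture as applied, with L. buchneri metabolism the likely driver.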